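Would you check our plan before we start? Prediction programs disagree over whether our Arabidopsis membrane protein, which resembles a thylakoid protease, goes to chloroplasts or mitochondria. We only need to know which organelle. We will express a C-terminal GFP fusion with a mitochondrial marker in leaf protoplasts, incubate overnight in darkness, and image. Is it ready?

Any localization assumes that the cargo finishes its journey, and some cargo does not. A long-linkered NADPH sensor, for unknown reasons, fails to accumulate in organelles despite a suitable address. Closer to your case, the thylakoid protein SCY1 lingers in the stroma when protoplasts are kept dark.

That could happen to yours, but it would mislead you only if you were distinguishing compartments within the chloroplast. Import continues in darkness, and stromal and thylakoid fluorescence both give the answer "chloroplast".

Go ahead with the usual incubation. Score whether GFP lies within chloroplast outlines, coincides with the mitochondrial marker, or does both, and report the result at the level of the organelle.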